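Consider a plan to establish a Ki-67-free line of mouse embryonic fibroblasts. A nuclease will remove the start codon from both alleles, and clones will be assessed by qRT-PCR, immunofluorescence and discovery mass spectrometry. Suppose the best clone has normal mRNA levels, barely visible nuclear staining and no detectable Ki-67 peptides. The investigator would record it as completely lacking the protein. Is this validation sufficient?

It is insufficient, because the edit leaves the downstream coding sequence intact. In mouse fibroblasts, the surviving transcript can produce a little Ki-67 even when discovery mass spectrometry finds none. The dim staining is therefore unresolved, and the clone must never serve as a blank.

Delete the entire coding region in an independent line, and verify its locus and its lack of transcript and protein. Stain it beside the clone and wild type, using an antibody to a downstream epitope. Record the clone as protein-free only if its signal matches that null.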